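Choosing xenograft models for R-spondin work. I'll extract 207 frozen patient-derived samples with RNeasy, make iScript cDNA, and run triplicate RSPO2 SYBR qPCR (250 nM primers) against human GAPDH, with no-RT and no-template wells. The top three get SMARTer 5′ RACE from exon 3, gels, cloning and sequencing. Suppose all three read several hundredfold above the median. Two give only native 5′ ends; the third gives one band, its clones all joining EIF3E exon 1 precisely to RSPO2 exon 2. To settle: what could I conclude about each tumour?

The obvious reading is that all three tumours strongly overexpress RSPO2, the third through an EIF3E–RSPO2 fusion and the other two from the gene's own promoter.

Could the fusion be an artefact? Reverse transcription and PCR can create chimeras, and clones from one band may all descend from one molecule. However, such chimeras tend to be minor products joined at stretches of shared sequence. To explain this result, one would have to land exactly on two splice sites and also displace an abundant native transcript. That is very unlikely. The genes are also neighbours on chromosome 8q, and placing RSPO2 under the active EIF3E promoter accounts for the high expression measured in separately made cDNA.

The straightforward reading therefore holds. The first two tumours are RSPO2-high models with native 5′ ends and no evidence of a 5′ fusion. The cause of their overexpression remains open, since RACE would not reveal amplification, a relocated enhancer or activation by transcription factors. The third expresses an EIF3E exon 1–RSPO2 exon 2 fusion as its dominant RSPO2 transcript. Exon 2 contains the normal start codon, so this junction retains the start of the coding sequence, including the signal peptide, although the genomic breakpoint is unmapped. I would take the third forward as the fusion model and the other two as native-transcript overexpressers.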